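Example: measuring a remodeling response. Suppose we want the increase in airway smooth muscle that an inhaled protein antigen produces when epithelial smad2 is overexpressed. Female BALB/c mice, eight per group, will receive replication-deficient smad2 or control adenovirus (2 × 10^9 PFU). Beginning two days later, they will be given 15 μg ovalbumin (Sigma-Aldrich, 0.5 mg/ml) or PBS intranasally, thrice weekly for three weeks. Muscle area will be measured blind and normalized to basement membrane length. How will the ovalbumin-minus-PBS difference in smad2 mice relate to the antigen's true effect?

I'll start with the dose and follow it to the final number. At 0.5 mg/ml, 15 μg is 30 μl, given nine times. Some stays in the nose or is swallowed, and some reaches the airways, where it is cleared or presented to T cells. Those losses are part of what an intranasal dose means, so they need no correction.

What travels with the protein? Ordinary commercial ovalbumin carries endotoxin, which PBS lacks, so its effect would survive the subtraction. At a rough 10 to 1,000 ng per mg, each dose would contain 0.15 to 15 ng, with less reaching the lung. Remodeling driven by endotoxin alone generally takes repeated microgram-scale exposures, around a hundred times the top of that range or more. Smad2 overexpression would have to sensitize the airway enormously to close that gap. Smaller amounts can act as an adjuvant, which is more plausible, but these mice have just received a large adenoviral dose, itself a strong innate stimulus. I would expect trace endotoxin to add little, although an unusually contaminated lot could matter.

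Next comes the tissue. Any muscle growth caused by the vector, smad2 alone or repeated instillation appears in both smad2 groups and subtracts out. Constriction or uneven inflation could make a wall look thicker, but the basement membrane folds while largely keeping its length, so the normalization handles that for comparably sized airways.

I therefore expect the ovalbumin-minus-PBS difference to approximate the antigen's true effect in these smad2-transduced mice, without substantial inflation from endotoxin. That effect may well be small, since inhaled ovalbumin without prior sensitization tends to induce tolerance. I would record the lot's endotoxin content, report the difference as measured, and compare it with the same difference in control-vector mice to find what smad2 adds.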